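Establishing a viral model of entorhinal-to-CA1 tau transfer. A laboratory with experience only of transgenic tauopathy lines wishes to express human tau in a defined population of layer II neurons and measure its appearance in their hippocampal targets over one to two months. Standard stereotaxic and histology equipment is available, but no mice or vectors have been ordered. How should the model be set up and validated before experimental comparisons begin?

Use Wfs1-Cre mice with a Cre-dependent AAV expressing human P301L tau, such as AAV2/6-Flex-P301L tau. Wfs1-positive layer II cells in dorsal medial entorhinal cortex project directly to CA1. Order a matched fluorophore-only control vector.

Establish targeting with dye, starting near AP -4.85, ML 3.45 and DV -3.3 mm from bregma. The driver alone does not confine spread to CA1, and around DV -3.7 it shifts toward the dentate gyrus. The boundary is uncertain, so calibrate depth with the fluorophore vector, looking for axons in CA1 stratum lacunosum and few in the dentate molecular layer.

Then pilot two or three doses in three or four adults each, starting around 700 nl at 3 × 10¹¹ genomes/ml, delivered by glass pipette at 50 to 100 nl/min. Choose the highest dose that stays confined to dorsal Wfs1-positive islands without killing cells. Sagittal sections show both the injection and the projection.

The essential validation is distinguishing transfer from direct expression, because CA1 neurons also express Wfs1 and stray vector could be activated there. Recipient cells should contain human tau protein, detected with HT7, but no transgene RNA by in situ hybridization. The fluorophore control should label very few CA1 cell bodies, and Cre-negative littermates given the tau vector will reveal leak. If either fails, reduce the dose or change the capsid or preparation.

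Finally, collect about six mice at each of one, four and eight weeks, counting CA1 and dentate cells blind and relative to entorhinal expression. Classify placement blind to those counts and keep ventral injections separate. Comparisons can begin once CA1 counts rise reproducibly over time, with group sizes calculated from that variance and one vector lot reserved throughout.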